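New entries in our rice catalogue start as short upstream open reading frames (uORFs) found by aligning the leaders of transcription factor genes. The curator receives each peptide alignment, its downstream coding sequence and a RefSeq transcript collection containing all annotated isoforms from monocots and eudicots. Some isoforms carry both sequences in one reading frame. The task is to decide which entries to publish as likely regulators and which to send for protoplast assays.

1. Collect homologs by tBLASTx, accepting E-values up to 2000 because uORFs are short. To confirm gene identity, demand an in-frame main ORF match within the largest ORF at E below 0.1.
2. Divide the transcripts whose uORF match falls within that largest ORF, in any frame, by all retained transcripts, requiring ten or more. The proportion matters because splice variants can make true regulators look fused about a quarter of the time, even in distant species.
3. Shelve candidates scoring 0.3 or higher. Run the S-adenosylmethionine decarboxylase uORF and other established regulators first, to verify that this empirical cutoff keeps them in your release.
4. Require a shared peptide region across at least three orders and median pairwise Ka/Ks under 0.5, taking one sequence per order. This supports constraint, although N-termini are constrained too.
5. Check protein and splicing records. Widely fused candidates just under the cutoff may stay unpublished, but keep them for assays because their status is unresolved.
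6. Compare native and frameshifted leaders, restoring the frame before the stop to isolate the peptide's effect. Normalize to a co-transfected control, then to normalized reporter mRNA. Higher mutant translation supports repression, while no change is inconclusive.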